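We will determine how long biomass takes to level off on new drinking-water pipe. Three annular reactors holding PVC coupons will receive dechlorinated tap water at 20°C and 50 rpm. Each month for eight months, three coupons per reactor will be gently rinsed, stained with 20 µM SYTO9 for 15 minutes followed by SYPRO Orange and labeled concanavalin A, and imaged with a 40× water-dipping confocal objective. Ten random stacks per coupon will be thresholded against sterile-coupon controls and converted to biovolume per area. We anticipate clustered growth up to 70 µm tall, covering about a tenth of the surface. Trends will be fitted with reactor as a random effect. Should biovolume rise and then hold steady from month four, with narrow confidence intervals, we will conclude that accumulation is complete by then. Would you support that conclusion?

The claim concerns biomass, while the measurement is the volume of voxels brighter than a threshold, so I need to ask whether one could level off while the other keeps rising.

Patchiness is my first thought, since growth covering a tenth of the surface will leave some fields nearly empty. However, ninety random stacks a month should sample it reasonably, and poor sampling would generally widen the intervals. PVC can fluoresce and take up dye, but the sterile coupons address that, assuming they are stained alike. Gentle rinsing should remove little that has already withstood reactor shear.

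What happens inside the clusters troubles me more. Once a voxel passes the threshold, it counts the same however much more material it acquires. A cluster could therefore fill with cells and denser matrix while its measured volume barely changes. In addition, mature clusters scatter light, particularly if they trap mineral particles, and concanavalin A is a large molecule that may bind mostly near their surfaces. Open growth 70 µm tall may image well, but dense growth of that height could have a base that falls below threshold. Sterile coupons cannot reveal either effect.

Both errors grow as the biofilm matures, so they would bend a rising curve toward a plateau. They would also affect all three reactors alike, which means narrow confidence intervals offer no protection. A true balance between growth and detachment by month four is plausible, but it could give much the same curve.

I would not support the conclusion from biovolume alone. I am fairly confident that the ambiguity matters, though I cannot say that a false plateau will occur. My one addition would be to sample extra, unstained coupons monthly, strip them with removal verified, and measure biomass per area independently, for example as total protein with a sensitive assay. If that also holds steady from months four to eight, I would accept that net accumulation has leveled off under these conditions.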